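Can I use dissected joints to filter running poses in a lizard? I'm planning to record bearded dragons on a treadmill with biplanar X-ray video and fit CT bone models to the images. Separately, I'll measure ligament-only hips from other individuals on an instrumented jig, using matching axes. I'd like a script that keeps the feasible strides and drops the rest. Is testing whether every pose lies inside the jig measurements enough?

Use that test to flag strides for review. Living motion is reported to stay mostly within cadaver ranges in other animals, but there is an exception in the fire salamander. In one individual at least, normal walking reads roughly 20° beyond the greatest extension of pooled hips from other animals. Your script would throw that walk away. No one has shown whether the excess is real or an offset, or whether lizards share it, so check any mismatch this way.

First, build a sound reference. Combine several hips, and look for remaining muscle and poorly sampled directions before treating their variation as a tolerance. An unusually restricted salamander hip can fall more than 60° short of walking extension, so a lone specimen is a risky standard.

Next, compare the flexion and extension endpoints separately, along with the total. An arc of the right size can still be shifted. Also plot the three rotations jointly, since poses can pass each single-axis test and still fall outside in combination.

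Then comes the most important part. For a flagged pose and the nearest jig pose, get a labmate to redo the pelvic registration and any X-ray fitting independently from your existing scans. Matching axes on paper leaves room for error in transferring them between specimens or fitting bones to images. Do this before adding torque on the jig or padding the limits.

Take the difference between the two attempts as your repeat error. If the excess disappears or fits within it, don't penalize the stride or the limit. If it is still there, the first thing I'd try is a comparison with whole-stride poses from other living lizards.

Have the script drop strides only for bone interpenetration, disarticulation or a gap far beyond 20° from your screened pool. Send those about 20° over to a review folder as unconfirmed, and keep them.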